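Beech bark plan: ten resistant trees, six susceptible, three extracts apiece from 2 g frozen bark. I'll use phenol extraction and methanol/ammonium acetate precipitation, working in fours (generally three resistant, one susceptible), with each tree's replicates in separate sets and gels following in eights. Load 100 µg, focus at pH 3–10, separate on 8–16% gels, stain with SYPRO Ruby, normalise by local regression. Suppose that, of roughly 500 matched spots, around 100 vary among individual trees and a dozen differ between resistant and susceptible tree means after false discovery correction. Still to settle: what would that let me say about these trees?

I'll start with what the handling does to bark. Grinding releases tannins that can bind proteins or oxidise and modify them. Phenol extraction and methanolic washes remove much of this interference, although precipitated pellets can redissolve unevenly. Equal loading and local regression correct overall and intensity-dependent differences, but not selective losses. Tannin-rich bark could thus shift a few spots, though with clean, well-focused gels I doubt it would explain most of the dozen.

Could extraction sets or gel runs create the pattern? Phenol carryover, focusing and staining all vary between runs, but both classes share those runs, and each tree is spread over three sets. An artefact would have to follow the same trees repeatedly, so I expect mainly added noise that hides small differences. My 30 resistant and 18 susceptible extracts cannot all fit a three-to-one pattern, however. Six sets of three-to-one and six of two-to-two would keep every batch mixed.

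Then there is what comes in with the bark itself. If susceptibility is recognised by scale infestation or cankers, those trees may carry wound responses, and even insect or fungal proteins, which extract and stain just as well as beech proteins. Sampling sound tissue limits foreign material, but not the tree's response. This could account for several real differences, so it limits how I interpret them.

I could say that these trees differ reproducibly in about a fifth of their matched bark spots, and that about a dozen spots, roughly 2.4%, are associated with resistance status, with the tree as the unit of comparison. They would be candidate markers, not necessarily twelve distinct proteins or causes of resistance. I would identify them by mass spectrometry, then test unrelated trees, ideally before infestation, to learn whether they predict resistance or reflect disease.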